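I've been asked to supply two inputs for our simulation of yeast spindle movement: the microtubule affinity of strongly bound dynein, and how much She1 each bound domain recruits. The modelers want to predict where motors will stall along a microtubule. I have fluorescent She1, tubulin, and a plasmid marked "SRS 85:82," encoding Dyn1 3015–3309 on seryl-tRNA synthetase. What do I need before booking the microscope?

First I need a different fusion. The true 85:82 stalk begins at 3019. Beginning at 3015 shifts the helices into the weak 89:82 register, so I would be entering weak-state numbers as strong-state parameters.

Could I just rescale them? No. Microtubule affinity is about ninefold lower than with the binding domain grafted onto SRS's own coiled coil, but She1 recruitment is also lower per bound fusion. Correcting for occupancy would leave that second error in the model.

I'll therefore place Dyn1 3097–3220 directly between 23 outgoing and 29 returning SRS helix residues, retaining the globular body. For recruitment, I'll use subtilisin-treated microtubules so that She1 can't bind alone. I should tell the modelers that the graft's strong-binding conformation is an inference from how it binds.

If they want the native stalk represented, I'll need 3019–3309 with the K3077C/A3250C disulfide, in buffers without reductant, since trimming alone only partly strengthens binding. Today I'll order primers for the graft.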